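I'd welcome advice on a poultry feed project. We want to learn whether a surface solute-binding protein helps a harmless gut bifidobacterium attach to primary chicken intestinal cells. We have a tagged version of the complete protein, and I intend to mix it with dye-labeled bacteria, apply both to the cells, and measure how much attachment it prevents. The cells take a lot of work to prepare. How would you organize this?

Begin with a test that uses none of your chicken cells. Incubate the protein with intact bifidobacteria, wash, and detect the tag by flow cytometry. Check for aggregates too. If you see them, inspect your later wells under a microscope, as clumps could add to the signal.

The concern is that soluble adhesin can attach to both partners and tie them together. A Lactobacillus plantarum oligopeptide-binding protein does so on carcinoma cells, producing roughly ten to thirty times more adhesion at 10 µg/ml. To see whether yours behaves similarly, spend a few cells on a separate host-binding test and a small adhesion comparison with albumin.

If the protein leaves bacteria unbound and does not increase attachment, go ahead with the complete version.

If it binds bacteria, even faintly, or increases attachment, make a version that binds only host cells. Where the architecture resembles the lactobacillus protein, start by deleting the N-terminal region and keeping the substrate-binding domain, the change that ends enhancement in that system. A structural model could suggest where to cut. Retest against both partners. If bacterial binding persists or host binding disappears, choose different boundaries.

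Once a fragment passes, give matched wells 10 µg/ml of fragment, complete protein or bovine serum albumin, together with labeled bacteria at an OD600 of roughly 0.5. Allow one hour, wash three times with phosphate-buffered saline, and measure the retained dye. Include enough replicates to see a modest change. The lactobacillus fragment typically prevents only a quarter to two thirds of attachment, and on some cells it prevents none.

If your fragment matches albumin, try a larger dose or another intestinal cell model before abandoning the protein. If it lowers attachment, make a deletion and a complemented strain where your organism allows it. Should the mutant attach normally, look for other adhesins using the same sites. Should attachment fall and return with complementation, conclude that your protein contributes to adhesion.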